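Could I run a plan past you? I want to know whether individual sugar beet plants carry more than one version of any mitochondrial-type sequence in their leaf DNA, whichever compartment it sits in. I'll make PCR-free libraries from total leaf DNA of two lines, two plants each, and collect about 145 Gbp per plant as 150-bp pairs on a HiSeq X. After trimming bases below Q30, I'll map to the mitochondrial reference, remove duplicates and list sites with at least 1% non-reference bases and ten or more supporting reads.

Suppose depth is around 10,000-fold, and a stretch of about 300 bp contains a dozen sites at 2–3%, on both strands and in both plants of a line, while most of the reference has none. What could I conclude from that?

Let's follow a DNA fragment from the leaf. It is extracted alongside nuclear, plastid and mitochondrial DNA, sheared and ligated without PCR, so it reaches the flow cell with its sequence essentially intact, but with no record of its compartment.

Could damage or miscalling create our variants? At 10,000-fold depth, 2–3% means 200–300 reads per site. Q30 errors give roughly ten, split among three wrong bases, so we would need at least a twentyfold excess. Difficult motifs can produce that, but usually on one strand, and shearing damage would be scattered. Neither readily explains a dozen clustered sites on both strands. We can also check linkage, since real variants this close should travel together in read pairs.

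Could the fragment come from another library? Index hopping occurs on the HiSeq X, but the other line would have to carry those dozen bases as its main sequence, and its other differences would leak through too. That is unlikely and easy to check.

Now we consider where it lived. With a genome of roughly 750 Mb, 145 Gbp gives at most about 190-fold nuclear coverage, around 2% of our mitochondrial depth. One or two homozygous nuclear insertions of mitochondrial DNA would fit well, including the short span and the presence in both plants.

So we can conclude that each of these plants carries at least two versions of that mitochondrial-type sequence, which answers your question as posed. The minor version is most likely a diverged nuclear copy, and these data do not establish heteroplasmy.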